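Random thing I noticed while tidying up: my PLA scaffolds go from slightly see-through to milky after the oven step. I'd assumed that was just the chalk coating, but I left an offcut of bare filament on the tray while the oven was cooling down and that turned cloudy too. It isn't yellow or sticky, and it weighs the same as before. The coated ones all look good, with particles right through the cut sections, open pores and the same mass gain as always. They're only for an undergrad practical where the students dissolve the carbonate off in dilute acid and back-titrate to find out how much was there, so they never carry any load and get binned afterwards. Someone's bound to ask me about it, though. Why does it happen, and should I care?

The PLA is crystallising, and for your practical it doesn't matter at all. Filament and printed parts cool so quickly when they're made that the chains freeze in a mostly disordered state, which lets light through. Once warmed above the glass transition, at around 60 °C, the chains can move enough to pack into tiny crystalline regions. These have a different refractive index from the material around them, so they scatter light and the plastic turns milky. It's called cold crystallisation, and it's fastest at roughly 100 to 120 °C. People anneal PLA prints on purpose to get the same change, because it improves their heat resistance.

Your offcut was a handy accidental control, since it shows that the clouding happens without any chalk. With no yellowing, stickiness or weight loss, there's no reason to suspect damage. Crystallisation can shrink the parts slightly and make them a little stiffer, but your pores are open, the coating goes right through and the mass gain is unchanged, so carry on as you are.

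It won't affect the titration either. Crystallising adds nothing that consumes acid, and PLA hydrolyses far too slowly in dilute acid at room temperature to matter during a class. As with any PLA, have the students lift the scaffold out and rinse it into the flask before titrating, which recovers the acid held in the pores and keeps the plastic away from the alkali. Do tell them that it will still look white after the carbonate has gone, so they should go by the full soak time and the end of fizzing.

When someone asks, you could say, "The oven lets the polymer chains line up into tiny crystals, and those scatter light, much as snow looks white although ice is clear." Keep that cloudy offcut next to a piece of unheated filament on the front bench, and they can see the difference for themselves.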